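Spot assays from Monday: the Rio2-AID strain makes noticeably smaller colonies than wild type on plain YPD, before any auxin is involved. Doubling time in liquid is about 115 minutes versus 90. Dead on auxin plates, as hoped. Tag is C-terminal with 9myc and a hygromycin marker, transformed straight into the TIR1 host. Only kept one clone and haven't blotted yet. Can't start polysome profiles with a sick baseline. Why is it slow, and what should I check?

The likeliest causes are the bulky tag impairing Rio2 or TIR1 degrading it without auxin, with a bad clone third.

One cross separates them. Mate to wild type lacking TIR1, dissect about ten tetrads, and blot tagged spores with and without TIR1 for myc. If all tagged spores are slow, blame the tag or the displaced 3′ UTR, and try AID* with a small epitope and flexible linker, or an N-terminal tag under the native promoter. If only those with TIR1 are slow and have less Rio2, use OsTIR1(F74G) with 1 µM 5-Ph-IAA, or inducible TIR1. A Skp1-OsTIR1 fusion can also reduce leak in budding yeast if you can wait two to three hours for depletion, but recheck untreated growth and Rio2 levels. If slowness segregates independently, keep a healthy spore.

Meanwhile, streak the untagged TIR1 host and test your clone on glycerol to exclude a petite. Keep three or four clones from any rebuild.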